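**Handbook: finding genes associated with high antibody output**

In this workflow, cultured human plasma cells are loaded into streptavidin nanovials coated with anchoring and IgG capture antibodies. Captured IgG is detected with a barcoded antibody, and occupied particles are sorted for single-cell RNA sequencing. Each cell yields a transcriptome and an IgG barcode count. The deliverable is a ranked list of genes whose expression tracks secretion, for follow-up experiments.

1. **Treat the cells with soluble anti-IgG before they reach the nanovials.** Use gradient-cleaned, washed, chilled cells, 250,000 in 50 µL, and add roughly 1.4 µg of unconjugated antibody in 5 µL to reach 25 µg/mL. Cold cells still shed IgG, which otherwise binds particles throughout the tube and cannot be washed off. Inactive cells then acquire counts they did not produce, weakening the gene associations. A biotinylated blocker is unsuitable because it could attach to streptavidin.
2. Move the suspension straight into 350,000 pelleted nanovials and mix by pipette for 30 seconds on ice. Washing first would remove the protection.
3. Add 1 mL of chilled biotin-free medium and leave the tube still on ice for one hour, so that cells can anchor.
4. Retain the particles on a 20 µm strainer and pass 1 mL of cold buffer through twice. Blocker must be gone before warming, or it will depress true counts.
5. Back-flush the inverted strainer with 2 mL into a buffer-precoated tube, which limits sticking. Pellet at 4 °C and 300 × g for five minutes.
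6. Allow just 30 minutes of secretion in warm, blocker-free medium at 37 °C, turning at 10 rpm. Saturated particles give the best secretors the same counts as middling ones, erasing the variation the gene ranking needs. Any extension requires a time course.
7. Label on ice to slow further secretion, including stains for surface IgM and IgA to mark cells that should lack IgG.
8. Before paying for sequencing, run a fluorescent pilot with and without blocker, since the dose rests on thin evidence. Look for marked negatives and empty particles approaching cell-free controls, with no loss of the bright population.
9. Sort and sequence. Call secretors above the negatives' 90th percentile, accepting that one negative in ten passes. Correlate expression with counts among IgG-class cells, so that isotype differences do not dominate the list.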